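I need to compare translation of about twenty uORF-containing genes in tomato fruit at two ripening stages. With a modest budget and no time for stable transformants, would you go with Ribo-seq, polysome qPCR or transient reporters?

I'd go with polysome qPCR. It measures endogenous transcripts in the fruit itself, and twenty genes is manageable if you pool fractions. It shows whether ribosome loading changes with ripening, though not whether a uORF is responsible.

Use three or four biological replicates per stage, each pooling pericarp from several fruits. Start with about 1 g of frozen powder in 2 to 3 mL of polysome buffer containing 200 mM Tris pH 8.5 to 9, 200 mM KCl, 35 mM MgCl2, 25 mM EGTA, 1% Triton, 5 mM DTT and 100 µg/mL cycloheximide. The strong buffering matters because the fruit is acidic. Clear the lysate, concentrate through a sucrose cushion if it is dilute, and run 15 to 50% gradients for about 2.5 hours at 35,000 rpm in an SW41. Try ripe fruit first, since pectin and low yields make it the harder stage.

Collect four pools: free RNA and subunits, monosomes, light polysomes and heavy polysomes. Add equal spike-in RNA to each before extraction to correct for recovery, then express each pool as a percentage of that transcript's total. Keep the monosomes separate, because uORF-repressed transcripts often accumulate there. Include two control genes without uORFs and an EDTA-release gradient. With three replicates and technical duplicates, this takes three or four 384-well plates.

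Before ordering primers, check fruit RNA-seq data to confirm that each uORF is in the expressed leader at both stages. A shift in transcription start site can look like translational regulation.

Ribo-seq is better if you need to see which uORFs are translated, or have no gradient equipment and can outsource, but it means at least six footprint libraries plus matched RNA-seq. Save transient dual-luciferase reporters for your best three to five hits, comparing each native leader with its uORF start codon mutant. Ripe fruit infiltrates poorly, so Nicotiana benthamiana leaves are a useful fallback for testing repression, although they won't reproduce ripening effects.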